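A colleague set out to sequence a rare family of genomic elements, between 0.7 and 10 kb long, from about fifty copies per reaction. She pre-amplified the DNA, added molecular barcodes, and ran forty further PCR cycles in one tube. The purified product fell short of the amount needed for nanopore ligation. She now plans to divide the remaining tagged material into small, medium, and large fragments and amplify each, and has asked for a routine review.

I recommend changing the cycling schedule before dividing the sample. Poor yield from one continuous PCR does not show that the lengths need separate tubes, and fractionation could lose rare molecules for good.

The usual argument for separation assumes fixed gains, perhaps 1.9 for short products and 1.5 for long ones, and compounds them into a roughly 10,000-fold excess. Those gains are guesses, and they ignore what happens when the reaction is periodically purified and restarted.

She should put all tagged product from a reaction through ten LongAmp cycles with universal primers and ten-minute extensions at 65°C. She should then clean with 1.0× beads, elute in 30 µl, and seed fresh mix with 10 µl, completing four rounds altogether. She can expect enough DNA for ligation, with bands throughout the range. Replenished reagents and fewer primer artifacts are the probable, though unproven, reasons.

Support for this schedule is limited to human DNA, so she should compare deduplicated lengths against a few limiting-dilution products. Only an actual absence of long elements would justify fractionating.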